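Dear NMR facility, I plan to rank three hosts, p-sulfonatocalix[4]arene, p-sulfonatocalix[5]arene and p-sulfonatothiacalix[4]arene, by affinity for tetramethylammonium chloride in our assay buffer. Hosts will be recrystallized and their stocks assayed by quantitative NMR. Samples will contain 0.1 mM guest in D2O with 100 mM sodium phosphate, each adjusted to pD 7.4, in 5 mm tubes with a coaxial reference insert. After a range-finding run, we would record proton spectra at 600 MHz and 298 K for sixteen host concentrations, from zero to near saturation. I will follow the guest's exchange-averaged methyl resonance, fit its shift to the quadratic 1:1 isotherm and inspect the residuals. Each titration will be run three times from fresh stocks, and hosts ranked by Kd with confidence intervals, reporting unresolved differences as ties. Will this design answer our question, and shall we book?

The first thing to weigh is whether binding is too tight to measure at 0.1 mM guest. Sulfonated calixarenes bind tetramethylammonium strongly, and a Kd far below the guest concentration would give a sharp corner containing little affinity information. In this much sodium, however, my rough expectation is tens of micromolar for the tightest host, with the others weaker. That leaves usable curvature, the quadratic isotherm accounts for depletion, and your range-finding run will show where to place the points.

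Sodium competes for these hosts, and their phenolic groups ionize to different extents, so your constants will be specific to the medium. That suits your question, which concerns affinity in this buffer. Adjusting each sample to pD 7.4 prevents acidity from drifting with host concentration. The hosts add some sodium and ionic strength, particularly at the top of the weakest titration, but the concentrated buffer should keep that effect modest. Variable hydration of the solids could have biased the ranking, but quantitative NMR of the stocks deals with it.

The methyl resonance is a good reporter, with twelve equivalent protons giving ample signal at 600 MHz and a large upfield shift on inclusion. Some exchange broadening is possible midway through a titration, although such a small guest should exchange quickly enough to follow. Different limiting shifts among the hosts do not matter, because each is fitted separately from Kd. The coaxial insert keeps the reference out of the cavities, and susceptibility changes should be tiny beside the binding shifts. Higher complexes are unlikely to matter with so dilute a guest, and your residuals provide a check.

I am confident that the design can answer your question, so please book and proceed as planned. The main remaining risk is that two hosts prove too similar to separate, and reporting those as ties already handles that properly.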